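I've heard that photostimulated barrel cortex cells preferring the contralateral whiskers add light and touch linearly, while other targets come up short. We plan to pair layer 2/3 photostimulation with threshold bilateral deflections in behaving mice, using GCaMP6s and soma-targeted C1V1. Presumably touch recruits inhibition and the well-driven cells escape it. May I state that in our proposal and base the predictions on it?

You can build on the pattern, but you can't state that mechanism as fact. Averaged as a group, contralateral-preferring targets respond to the pairing with the total of their two separate responses. Untuned and ipsilateral-preferring targets give about 0.1 ΔF/F less than that total.

Targets are suppressed more when the network responds more strongly to touch, and sensory-recruited inhibition is a likely explanation, though it remains unproven. Escape doesn't follow from it. Well-driven cells might lose just as much and recover it through supralinear excitation, which would leave the same calcium signal.

I would write, "We expect a tuning-dependent shortfall in mean target responses, possibly reflecting sensory-recruited inhibition."

Your predictions need no mechanism. In pilot sessions, interleave light, bilateral touch, their pairing, blanks and unilateral trials. Group activated targets by preferred side, and subtract each group's paired mean from its summed separate means, at working power and one below. If the expected split appears, leave well-driven contralateral targets undiscounted to begin with, deduct the measured gap from other targets, and reduce untargeted whisker-responsive neighbours by about a fifth.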